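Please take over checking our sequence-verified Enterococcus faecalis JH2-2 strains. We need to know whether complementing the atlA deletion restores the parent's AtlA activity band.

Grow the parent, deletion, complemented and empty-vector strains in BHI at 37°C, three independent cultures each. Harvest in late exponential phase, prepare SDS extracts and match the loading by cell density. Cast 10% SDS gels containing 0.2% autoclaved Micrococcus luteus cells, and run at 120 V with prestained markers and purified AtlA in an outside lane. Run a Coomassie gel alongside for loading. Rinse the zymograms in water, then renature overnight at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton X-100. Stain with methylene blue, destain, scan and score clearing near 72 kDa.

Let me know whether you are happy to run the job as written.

A zymogram can answer this question only if AtlA survives extraction, refolds in the gel and produces a band distinguishable from other hydrolases. AtlA associates noncovalently with the wall through its LysM repeats, so SDS should release it. It acts as a single polypeptide, and its glucosaminidase activity readily digests Micrococcus walls. Water rinses followed by overnight incubation in Triton X-100 near neutral pH are suitable for removing SDS and allowing refolding. The purified AtlA lane would reveal a failure at that stage.

Band identity is the next concern, since E. faecalis makes other wall hydrolases. AtlB and AtlC are considerably smaller, however, and any unrelated activity near 72 kDa would persist in the deletion and empty-vector lanes. Gelatinase can trim AtlA into shorter forms, but JH2-2 is ordinarily gelatinase-negative, and the parent provides the relevant pattern under identical conditions. Embedded cells and prestained markers may shift the apparent mass slightly, which the parent and purified protein also allow for.

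Methylene blue introduces a subtler risk, because an abundant wall-binding protein can exclude dye and mimic clearing without digesting anything. That would matter when assigning activity to an unknown protein or testing a catalytic mutant. Here the enzyme is an established hydrolase, the strains are sequence-verified, and the question is simply whether the parental band returns. Dye exclusion is therefore an unlikely source of a wrong answer.

Expression from the complementing plasmid may differ from native expression, and overnight clearing can saturate. Both effects would limit a claim of equal activity, but neither prevents scoring the presence of a band. Likewise, the long chains formed by the deletion strain could modestly affect density readings, but the Coomassie gel would expose any important loading difference.

The job can be run as written, with high confidence that the risk of a misleading result is low. Clearing near 72 kDa in the parent and complemented strains, absent from both negative strains, would support restoration.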